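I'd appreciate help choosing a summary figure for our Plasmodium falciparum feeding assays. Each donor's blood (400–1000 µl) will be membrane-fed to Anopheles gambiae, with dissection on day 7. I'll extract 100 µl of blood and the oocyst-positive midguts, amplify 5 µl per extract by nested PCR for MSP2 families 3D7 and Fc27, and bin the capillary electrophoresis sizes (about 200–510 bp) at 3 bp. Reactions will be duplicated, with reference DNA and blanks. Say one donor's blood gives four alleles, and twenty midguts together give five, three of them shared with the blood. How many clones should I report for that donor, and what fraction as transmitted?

Report at least six clones for that donor, with five of the six (83%) detected in mosquitoes.

The six comprise three alleles found in both sample types, one found only in blood and two found only in midguts. Provided the mosquitoes were uninfected before feeding, everything in their oocysts came from that donor, so the last two belong in the donor's total. MSP2 is a single-copy gene and blood stages are haploid, so each distinct allele, defined by family and size, represents at least one clone.

It is reasonable for the midguts to reveal clones that the blood missed. Your PCR sees only a few microlitres' worth of blood, in which abundant asexual parasites can outcompete a minor clone during amplification. That same clone can still supply gametocytes and multiply into thousands of genome copies in an oocyst. Count the two extra alleles as long as they repeat in your duplicates, the blanks are clean, and they are distinct from stutter peaks or a shared allele straddling a bin boundary.

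Six is a minimum because different clones can share an allele size, and some may escape both samples. The 83% describes detected clones only, since an untransmitted clone missed in blood cannot enter the denominator.

You can also give three of four (75%), labelled as the fraction of blood-detected alleles recovered in mosquitoes. Plotting blood-only, shared and midgut-only counts for each donor will display both measures.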